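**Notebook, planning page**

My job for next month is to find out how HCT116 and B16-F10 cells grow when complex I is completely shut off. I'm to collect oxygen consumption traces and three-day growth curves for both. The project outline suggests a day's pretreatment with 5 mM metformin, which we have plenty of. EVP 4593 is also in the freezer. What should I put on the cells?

I should use EVP 4593 and set its dose separately for each line. Metformin would look convincing, since a day at 2–10 mM removes basal respiration. But removing maximal respiration takes 50 mM, and lower concentrations already slow complex I knockouts. In these lines, no dose is both complete and specific.

I'll center my dilutions on 100 nM for HCT116 and 200 nM for B16-F10, going higher and lower because those figures are lightly replicated. I mustn't reuse that twofold ratio for other drugs, as it's nearer twentyfold for BAY 87-2243.

My run order will be baseline, inhibitor, oligomycin, separately optimized FCCP, then rotenone/antimycin A, with DMSO matched and capped at 0.1%. I want the lowest concentration leaving no maximal respiration.

Next I need isogenic knockouts alongside parental cells, with and without drug, for 72 hours in high glucose, pyruvate and uridine. I'll also check that permeabilized cells lose ATP synthesis on pyruvate/malate and keep it on succinate.

If only parental cells slow, I'll go ahead. If knockouts slow too, I'll change dose or compound.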